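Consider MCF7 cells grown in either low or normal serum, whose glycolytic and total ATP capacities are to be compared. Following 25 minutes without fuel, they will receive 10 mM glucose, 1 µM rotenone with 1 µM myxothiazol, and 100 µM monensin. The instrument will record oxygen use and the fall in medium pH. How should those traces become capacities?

Converting glucose to lactate yields one ATP and one proton per lactate. The usual calculation therefore turns corrected proton output into glycolytic capacity, G, assuming all remaining acid is glycolytic.

That reasoning predicts nearly zero without sugar. Yet MCF7 cells under these drugs can give about G/6. This term must therefore be measured, so for each serum condition run identically treated wells on 2 mM glutamine alone, plus cell-free blanks. If they clearly exceed the blanks, call their apparent capacity F.

If glucose wells contain no spurious signal, their capacity is G. If F is wholly spurious and equally present in them, it is G − F. Neither premise has been established, so report both. Oxidative capacity, O, comes from oxygen and is unchanged, making the totals O + G and O + G − F. Recompute flexibility likewise.

Should the serum comparison change between versions, lactate supplies the missing information. Measure it alongside protons over one post-drug interval in both fuels. Keep the capacity where they agree, and deduct the surplus where protons clearly exceed lactate.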